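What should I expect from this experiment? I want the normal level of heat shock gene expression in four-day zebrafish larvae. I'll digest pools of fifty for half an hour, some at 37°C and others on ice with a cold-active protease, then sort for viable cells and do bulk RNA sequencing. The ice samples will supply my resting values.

Most people would worry about RNA from dead cells, but your viability sort largely removes that. The survivors matter more, since they spend half an hour being pulled apart before you ask how they behave at rest. Cells register that kind of treatment and carry its effects into the assay. Muscle precursors transfected in suspension, for instance, often stay rounded and fuse poorly, possibly from the stress of the procedure.

Your ice digest is such a treatment, so expect its values to overstate resting expression, even if they fall below the warm ones. Larval cells on ice transcribe less, but still make heat shock RNA and activate some cold-specific genes. I can't give you the size of the excess, and even equal warm and cold values won't show that a transcript is native.

Take your resting values from immediately homogenised larvae, allowing for their different cell composition. To identify induced genes, put 10 mM 4-thiouridine in the digests, keep them dark, and count T-to-C conversions after iodoacetamide treatment. Compare with an unlabelled digest for background, and with intact larvae labelled for half an hour to recognise naturally rapid turnover.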